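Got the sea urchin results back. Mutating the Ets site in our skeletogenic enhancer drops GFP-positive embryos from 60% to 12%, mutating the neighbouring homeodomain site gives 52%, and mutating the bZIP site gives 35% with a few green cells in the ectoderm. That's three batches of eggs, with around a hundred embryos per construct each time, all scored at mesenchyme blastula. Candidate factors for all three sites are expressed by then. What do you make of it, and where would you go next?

The Ets site looks like your main activating input, the bZIP site makes a smaller contribution, and the homeodomain site has no convincing effect yet. Check that the ranking holds in each batch, since batches are your real replicates. A drop from 60% to 52% could easily be injection variation, although percent positive can hide a change in brightness.

The ectodermal cells could mean that the bZIP mutation also removed a repressor site or created a new activator site, but injected constructs often give a little ectopic expression anyway. I'd first rescore any images for skeletogenic and ectodermal GFP separately, including the wild type. If the excess is real, repeat with a different substitution, checked for new motifs. Ectopic expression with both would argue for lost repression.

For the next injections, I'd run wild type, the three single mutants, an Ets/bZIP double, an Ets/homeodomain double and the basal promoter alone. The doubles will show whether the remaining 12% depends on the other sites, provided it is above background. Make the Ets/homeodomain double even if it isn't, because the Ets site could instead be blocking a repressor at the homeodomain site, which would give the same single-mutant results. Plain activation is more likely, but skeletogenic GFP returning in the double would point to blocked repression.

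Keep three batches, score blind, and coinject a skeletogenic mCherry reporter. Coinjected constructs incorporate together, so you can score just the embryos with red mesenchyme. Measure GFP RNA by qPCR, normalised to incorporated GFP DNA, at hatched blastula, mesenchyme blastula and late gastrula. GFP protein persists, so RNA is better for catching a site needed for onset or maintenance.

Then test the factors, starting with Ets1 and checking by in situ that the other candidates are in the right cells. Alx1 is the obvious homeodomain candidate, so look for a second, redundant site before dismissing it. Knocking down Ets1 disrupts skeletogenic specification itself, so losing GFP won't prove a direct input. Pair it with a gel shift comparing wild-type and mutant sites, or ChIP if you have a good antibody. If you only have time for one experiment, do the second bZIP substitution with the mCherry control.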